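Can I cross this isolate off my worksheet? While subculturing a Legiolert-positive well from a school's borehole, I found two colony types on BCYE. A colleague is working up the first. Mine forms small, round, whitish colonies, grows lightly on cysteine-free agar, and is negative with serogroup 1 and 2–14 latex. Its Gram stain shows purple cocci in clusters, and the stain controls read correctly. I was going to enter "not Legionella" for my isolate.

Yes, enter that. Weak growth without cysteine plus negative latex deserves caution when an isolate otherwise looks like Legionella, because some environmental L. pneumophila give both results. Those isolates stay presumptive until mip qPCR or MALDI-MS settles their identity.

Your stain shows Gram-positive cocci, whereas Legionella are thin, faintly staining Gram-negative rods. That rules out this isolate, and you need no species test to reject it. The result for the water sample still depends on your colleague's colony and, if that fails to confirm, on any other positive wells.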